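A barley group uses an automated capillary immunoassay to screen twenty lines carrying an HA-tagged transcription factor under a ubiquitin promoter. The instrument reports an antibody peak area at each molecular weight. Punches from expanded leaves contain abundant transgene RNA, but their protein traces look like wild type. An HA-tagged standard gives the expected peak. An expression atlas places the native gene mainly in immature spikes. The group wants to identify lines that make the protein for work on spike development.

**Question 1. Do the flat traces show that the lines cannot make the protein?**

No. A peak reflects the protein present at harvest, which depends on both synthesis and destruction. The promoter supplies RNA widely, but leaves may degrade a regulatory protein that persists in other organs. Capillaries share this limitation with ordinary blots. The standard shows only that detection works, and adding inhibitors to the lysate cannot bring back molecules that the living leaf already removed.

**Question 2. How should the screen be run?**

The choice of tissue matters most. Start where the native gene is most active, here the immature spike. Without an atlas, qPCR across wild-type organs would guide that choice. Grow extra transgene-positive siblings, since dissection destroys the shoot.

For a few lines, run spikes beside leaves, with matching nontransgenic tissues and transiently transfected protoplasts as controls. The protoplasts show where the fusion protein runs, but their heavy plasmid load means that they cannot vouch for leaf sampling. If spikes give a specific peak, measure all twenty lines in spikes of one stage. Native expression is only a first guide, supported by limited qualitative evidence, which is why the pilot comes first.

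**Question 3. How can the group explain the leaf result, and what remains to be checked?**

Prepare living leaf protoplasts from a stable line and divide them between 50 µM MG132 and DMSO alone. Extract each at zero, two and four hours. MG132 inhibits the proteasome, so a peak found only in treated cells suggests that leaves make the factor and then degrade it. If neither treatment gives a peak, the cause remains open.

Finally, test activity by complementing a mutant or comparing with plants carrying an untagged construct. A tag can weaken a protein, so a large peak does not guarantee a spike phenotype.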